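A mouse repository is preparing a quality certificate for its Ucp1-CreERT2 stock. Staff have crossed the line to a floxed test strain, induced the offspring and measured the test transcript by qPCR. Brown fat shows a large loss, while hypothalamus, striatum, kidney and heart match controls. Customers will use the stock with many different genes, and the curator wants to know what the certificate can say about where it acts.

Start with how a cycle threshold arises. A sample holds T transcripts, of which a fraction f comes from cells that will recombine. Complete loss in those cells leaves T(1 − f). With doubling each cycle, the threshold is delayed by −log2(1 − f), or about 0.03 cycles when f is 0.02. Pipetting noise exceeds that. For a structure outside the sample, f is zero, so no improvement in precision can reveal it.

Detection therefore requires seeing individual cells without guessing their location. Cross the stock to Rosa26-tdTomato, induce under matching conditions, and survey whole organs and sections alongside Cre-negative and uninduced controls. Let the fluorescence determine which sites receive PCR for the recombined test allele.

Keep the brain ventricles intact, because this driver can recombine in a small fraction of choroid plexus cells despite normal hypothalamic, striatal and peripheral readings.

The certificate should list the tested tissues and name that site. The supporting evidence is slim and concerns only a reporter, so customers whose genes are expressed there should check their own alleles.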